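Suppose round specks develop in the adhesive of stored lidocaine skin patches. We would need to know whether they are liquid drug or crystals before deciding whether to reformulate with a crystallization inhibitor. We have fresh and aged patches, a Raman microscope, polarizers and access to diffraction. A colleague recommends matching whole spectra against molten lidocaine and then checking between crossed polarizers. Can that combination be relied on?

Start with what produces each observation. A band's position reflects local molecular surroundings, so an unreferenced crystal form can share it with the melt, as happens in dried (S)-ibuprofen precipitate. An outline records only a boundary, and round particles can contain crystals. Using just those clues, you can mistake crystalline material for liquid.

Packing affects many vibrations, however, so a whole spectrum offers many chances to see a difference. Most molecular crystals are also birefringent, whereas a resting ordinary liquid is not. The two checks therefore supply separate evidence. They are a sensible starting point for lidocaine, though their sensitivity within your adhesive needs establishing.

It follows that you should first check that known lidocaine crystals show up in that adhesive. Then compare specks from young and old patches with melt, crystal and blank adhesive spectra, including 2850–3100 cm⁻¹. Remove the backing and liner, which can be birefringent themselves, and rotate the same specks between crossed polarizers. Follow up birefringence or extra or sharper peaks by diffraction.

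Treat specks as amorphous if they match the melt throughout and show no order. If crystals are confirmed, begin screening inhibitors.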